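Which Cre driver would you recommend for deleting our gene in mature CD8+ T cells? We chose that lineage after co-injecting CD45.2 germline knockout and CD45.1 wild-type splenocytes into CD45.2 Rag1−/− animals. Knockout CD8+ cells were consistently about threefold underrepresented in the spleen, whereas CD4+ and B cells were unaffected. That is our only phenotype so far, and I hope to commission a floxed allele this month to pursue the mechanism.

Hold the order, because you may have no CD8+ phenotype. Normal CD45.2 CD8+ cells can lose that badly to CD45.1 competitors in these animals, even when the other lineages keep pace. First run knockout and wild-type CD45.2 littermate donors side by side against shared CD45.1 cells, with identical hosts, sex, dose and timing. Take each recipient's log2 fold change from input in the CD8+ CD45.2/CD45.1 ratio, then calculate the knockout average minus the littermate average. Choose a driver only if that difference is convincingly negative and the deficit survives a marker swap.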